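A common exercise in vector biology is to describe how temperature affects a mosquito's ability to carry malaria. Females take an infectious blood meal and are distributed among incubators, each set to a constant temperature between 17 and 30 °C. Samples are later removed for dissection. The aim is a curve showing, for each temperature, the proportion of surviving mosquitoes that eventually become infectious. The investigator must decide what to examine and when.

Midgut oocysts show that infection was established, but transmission requires sporozoites in the salivary glands. The share of oocyst-positive survivors that acquire them is called conversion. In at least one laboratory system of Anopheles gambiae and Plasmodium falciparum, conversion is almost complete at moderate temperatures, declines steeply beyond 28 °C, and is around one in seven at 30 °C. This loss comes on top of the reduction in oocyst prevalence. Successful sporozoites actually arrive earlier in the heat, so their timing does not reveal it.

Count oocysts at their expected peak, then examine glands from about 10–60 mosquitoes daily until prevalence levels off. Near the extremes, enlarge the samples and space the incubators one degree apart.

Fit the two datasets jointly, with gland positives binomial at probability O × C × F(t). O is the probability of oocyst infection, C is conversion, and F(t) is the fraction of converters positive by day t. The model assumes infection does not alter survival.

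For this curve, score both tissues throughout, including near 17 °C, where conversion may also decline, and plot O × C against temperature.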